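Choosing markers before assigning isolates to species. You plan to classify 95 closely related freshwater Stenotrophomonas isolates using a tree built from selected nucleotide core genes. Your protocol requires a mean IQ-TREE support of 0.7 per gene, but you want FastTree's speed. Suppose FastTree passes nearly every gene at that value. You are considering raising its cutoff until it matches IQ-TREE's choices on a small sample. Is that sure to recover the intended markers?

No. Adjusting the cutoff is the first thing to try when the programs rank genes alike, but it isn't an established fix.

Leaving it unchanged can base your species assignments on an almost unfiltered gene set, because FastTree's supports can average much higher than SH-aLRT in these data. A more thorough search won't remove the difference.

Run 30–50 genes through FastTree and through IQ-TREE with ModelFinder, `-fast` and SH-aLRT. Divide the IQ-TREE values by 100, average each tree's internal supports, and compare pass decisions and rankings.

If the scores are shifted but the order agrees, choose the FastTree cutoff that best reproduces IQ-TREE's decisions. Then verify it on genes outside that sample. Check that the same genes pass, since equal totals can hide different lists. If the order differs substantially, no cutoff can select the same markers.

Adopt the adjusted value only if it holds on the additional genes. Otherwise use IQ-TREE at 0.7, and in either case report the program, cutoff and fraction retained with your assignments.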